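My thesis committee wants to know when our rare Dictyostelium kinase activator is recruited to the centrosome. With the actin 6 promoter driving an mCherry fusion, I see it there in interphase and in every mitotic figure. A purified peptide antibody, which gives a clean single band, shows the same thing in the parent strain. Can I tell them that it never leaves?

Pictures like yours can arise from true residence, or from surplus fusion lingering at the centrosome while the antibody binds a similarly sized permanent protein. Their agreement therefore settles nothing, so tell the committee that native timing remains open.

Insert mNeonGreen at the endogenous locus with no added promoter, check that the cells grow and divide normally, and film them with red tubulin from interphase through cytokinesis. Score when the spot appears and disappears. If it is dim, double the tag and leave expression alone. Report stages without signal as "not detectable."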